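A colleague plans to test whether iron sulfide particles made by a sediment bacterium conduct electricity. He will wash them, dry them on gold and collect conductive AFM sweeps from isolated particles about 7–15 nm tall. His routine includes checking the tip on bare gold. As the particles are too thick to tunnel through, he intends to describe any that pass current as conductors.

The tip check is worth keeping, but the plan also needs an insulator as tall as the particles. Excluding tunnelling does not show that current passes through the mineral. On some setups, even dried insulating particles cannot be reliably told from metal ones until the tip is about 20 nm above the substrate, possibly through leakage between tip and substrate. His whole sample lies below that height. Experience varies across labs, and some get little or no current through just a few nanometres of material, so his instrument may prove adequate.

He should first sweep silica particles 7–15 nm tall, using the same tip, force and gold, and test the bare surface both before and afterwards. If the silica gives only noise while the tip is working, the artefact is unlikely at those heights and he can proceed.

If the silica passes current, he needs to locate his cutoff. That means measuring silica and gold particles across his sample's range and beyond, to 40 nm or so. Each sweep, including those on the sulfide, must carry the height of the contacting tip above the substrate, rather than a particle diameter. He should plot the slope near zero bias against height for all three materials and add bare gold as the upper bound. Readings become usable above the height where silica stays at the noise and gold particles stay high.

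Should his particles be too short, he can look for thicker, continuous pieces of the same mineral. Current through those would strengthen the case for conducting particles without settling it. He should use topography to exclude loose heaps, which can pass no current even when continuous pieces do.

My recommendation is to add the silica to the first session and to describe particles as conductors only at heights where it stays silent.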